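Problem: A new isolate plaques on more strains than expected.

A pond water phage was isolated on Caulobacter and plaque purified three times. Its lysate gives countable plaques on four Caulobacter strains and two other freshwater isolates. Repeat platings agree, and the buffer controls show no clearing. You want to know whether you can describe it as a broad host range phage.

Possible cause: The stock may contain two phages, even after three purifications. Their host ranges would combine, and repeating the assay would reproduce the combined result.

Diagnosis: Start by sequencing the tube you assayed. Assemble de novo and account for every well-covered contig. Check the reads for false joins and for mixed bases that suggest close relatives. By electron microscopy, measure many intact capsids and whole tails, including any tube exposed by sheath contraction, and look for size clusters.

If two genomes and two clusters appear, compare the ratio of tape measure gene lengths with the ratio of tail lengths. Agreement suggests which genome belongs to which particle, provided both have tails that differ well beyond the scatter.

Remedy: Type plaques from each host by genome-specific PCR alongside uninfected lawn, and confirm the hosts' identities. Try splitting a mixture on different hosts, then verify and retest the new stocks.

Reporting: An already verified stock needs no further workup. For an unchecked one, attribute the range to the lysate and state that purity is unconfirmed.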